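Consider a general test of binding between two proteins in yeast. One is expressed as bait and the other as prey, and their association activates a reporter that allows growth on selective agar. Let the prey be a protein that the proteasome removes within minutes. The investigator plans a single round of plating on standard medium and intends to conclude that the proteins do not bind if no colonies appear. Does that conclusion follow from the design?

Reading no colonies as no binding confuses affinity with abundance. For a prey made at rate s and removed with rate constant k, the steady level is P = s/k. In a simple binding model with prey in excess, the occupied fraction of bait is P/(Kd + P). Growth requires enough occupied bait, so either a large Kd or a large k can leave the plate empty.

To separate these cases, try lowering k. In split-ubiquitin assays in NMY51, Tco89 and Rts3 give a signal with an MG-132 mixture but not on ordinary plates, probably for this reason. Other pairs need their own check.

Add 75 µM MG-132, 0.5% DMSO and 0.003% SDS to selective and growth-control agar. Spot the pair and a negative control prey on these, on plain plates, and on plates with only DMSO and SDS. Score after three days at 30°C and immunoblot both fusions.

Specific growth only with the full mixture, plus higher P, supports masking by degradation. If P does not rise, a negative remains uninformative. Add this retest to the design before drawing the conclusion.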